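Antibodies against targets of the kinase Akt nominally need arginines three and five residues before a phosphorylated site. They also bind partial matches, so listing only perfect ones misses sites that contribute to the band.

Similarly, microscopists often count an inhibitory synapse only if it shows the scaffold protein gephyrin. Small terminals and those on cell bodies more often lack detectable gephyrin, and go uncounted. Both rules describe the best examples and discard genuine, less conspicuous ones.

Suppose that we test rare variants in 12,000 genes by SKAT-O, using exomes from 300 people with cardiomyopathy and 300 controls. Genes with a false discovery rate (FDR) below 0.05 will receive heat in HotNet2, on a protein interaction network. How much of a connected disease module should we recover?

Here too, candidates must look exemplary before other evidence is consulted, so losses fall on weak cases. Significance corresponds to the perfect motif or visible scaffold, and causal genes with few carriers to the rejects. Diffusion moves too little heat to rescue them. Expect little more than single-gene testing finds, or no run at all with fewer than 20 genes.

Use HotNet2 to filter a short ranked list. The working limits come from simulation: give heat of −log p to network genes with q < 0.5 and zero to the rest. If fewer than 20 pass, as is usual, heat the top 20 regardless of significance. Avoid local FDR inflection points, which are unstable, and lists of 50 or 100, which can make most reported genes false.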